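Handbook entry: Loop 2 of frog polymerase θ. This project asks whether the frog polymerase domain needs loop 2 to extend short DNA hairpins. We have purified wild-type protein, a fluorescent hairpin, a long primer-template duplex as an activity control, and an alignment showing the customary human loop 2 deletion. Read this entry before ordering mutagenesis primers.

Build three companions to the customary deletion, whose defect may come from one primer-contacting boundary arginine.

1. Map both endpoints onto a DNA-bound structure to identify contacts.
2. Delete only the disordered interior, sparing those contacts, to test the body.
3. Restore just the arginine to the customary deletion to test rescue.
4. Change it to alanine in intact protein to test the contact.
5. Titrate everything a thousandfold to compare enzyme requirements.

If only the alanine companion is impaired, blame the hinge for this assay's defect. The duplex cannot decide, because it may tolerate either loss.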